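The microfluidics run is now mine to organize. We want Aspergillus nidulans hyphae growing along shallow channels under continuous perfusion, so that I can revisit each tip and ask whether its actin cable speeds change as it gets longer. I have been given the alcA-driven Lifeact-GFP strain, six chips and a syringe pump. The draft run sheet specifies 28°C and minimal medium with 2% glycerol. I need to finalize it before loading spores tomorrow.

The line I must change is the feed. A chip won't alter the fact that glycerol lets alcA make enough Lifeact to stabilize cables. I'd be following structures roughly triple their proper length, growing some six times too slowly.

I'll fill the syringes with minimal medium containing 2% threonine plus 0.01% glucose, for both overnight growth and imaging. That pairing of induction and slight repression produces less Lifeact than glycerol does, so cables should be dim but mostly dynamic again.

Evidence for the exact concentration is thin, and perfusion replenishes glucose that cells in a dish would use up. I'll therefore test a few levels either side of 0.01% on the chips, pick the lowest usable brightness, and then lock down flow, loading and timing.

At each visit I'll stream 30 s at 100 ms per frame. In-focus cables will give me length change over time, with growth and shrinkage scored apart, plus length before collapse. Normal tips with rates around 0.4–0.6 µm/s would reassure me, whereas 0.1 µm/s means adding a little glucose. I'll reserve one glycerol-fed chip for a GFP-tropomyosin strain as an independent check.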